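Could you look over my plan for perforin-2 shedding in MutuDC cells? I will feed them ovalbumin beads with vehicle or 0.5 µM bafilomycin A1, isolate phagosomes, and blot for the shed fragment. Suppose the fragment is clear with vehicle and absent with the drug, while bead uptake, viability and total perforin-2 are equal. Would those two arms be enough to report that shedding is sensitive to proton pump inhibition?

Yes. Bafilomycin can mislead when a process carries on despite it. In MutuDCs, this dose can leave slight acidification and allow saporin to escape from phagosomes, although ammonium chloride abolishes measured escape. Labs differ on this, so anyone claiming pH independence should try both drugs and check phagosome pH in their own cells.

In your scenario, however, the fragment disappears. There is no negative result for leftover acidity to explain, and you need no ammonium chloride arm. Run the two arms with independent replicates and, if the band vanishes, report shedding as bafilomycin-sensitive.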